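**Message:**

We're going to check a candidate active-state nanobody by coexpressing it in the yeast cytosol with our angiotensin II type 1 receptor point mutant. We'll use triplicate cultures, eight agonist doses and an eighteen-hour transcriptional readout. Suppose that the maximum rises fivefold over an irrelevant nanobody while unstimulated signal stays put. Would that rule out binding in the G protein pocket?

**Reply:**

That inference treats the quantity of target as fixed, although the binder is there while it is being produced. A stabilizing companion can enlarge the functional pool enough to conceal its own blocking action. Tenfold more surface receptor at half efficiency would give your fivefold rise, and you could reject just the nanobody you wanted.

Pocket binders can increase this receptor's maximal output in yeast twofold to upwards of tenfold without affecting baseline, probably by acting as chaperones. Other pairs inhibit, so neither direction locates the site.

Measure surface receptor with each nanobody, for example with a small luciferase fragment on its extracellular end and the complementary fragment anchored in the periplasm. If chaperoning is responsible, surface and signaling gains should track. Then test specificity on an unrelated receptor, and active-state preference by an agonist-affinity shift.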